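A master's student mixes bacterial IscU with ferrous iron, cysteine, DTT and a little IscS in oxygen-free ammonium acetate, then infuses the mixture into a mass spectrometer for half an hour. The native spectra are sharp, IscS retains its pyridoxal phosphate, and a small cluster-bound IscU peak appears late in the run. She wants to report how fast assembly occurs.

**How does her time course arise?** Each scan samples a reaction proceeding in the spray buffer. Acetate inhibits IscS-driven assembly, even when the peaks and cofactor look intact.

**What should she change?** She should repeat the reaction in deoxygenated 200 mM ammonium formate, pH 8.0.

**Can she then interpret the rate directly?** No, because formate also inhibits somewhat. She should first follow assembly anaerobically at 456 nm in formate and in Tris/NaCl. The ratio of initial slopes estimates the slowdown, and her MS kinetics should track the optical formate curve.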